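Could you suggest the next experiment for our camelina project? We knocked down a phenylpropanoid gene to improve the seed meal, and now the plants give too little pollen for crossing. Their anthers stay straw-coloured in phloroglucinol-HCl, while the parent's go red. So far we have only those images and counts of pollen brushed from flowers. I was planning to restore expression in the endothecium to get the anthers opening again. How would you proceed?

Find out whether they are actually shut before building that construct. Your reagent mostly detects coniferaldehyde residues, so a lignified, working endothecium can look blank. If the pollen is dying inside, there may be no opening defect to repair.

1. Take buds and fresh flowers from at least three plants per genotype. Cut sections, stain with toluidine blue, and compare when the septum and stomium open. Follow the contents too, since young buds can look full and lose pollen later.
2. Put whole anthers in Alexander stain. Purple grains contain cytoplasm, while green shells have aborted. Brushed samples cannot tell you what remained inside.
3. Check any survivors for three nuclei with DAPI and for germination in vitro.
4. Compare endothecium autofluorescence in cleared anthers, exciting at 405 nm and collecting at 420–530 nm with fixed settings. A preserved signal would suggest changed lignin composition.

Pursue your construct if pollen sits in anthers that open late or never. If they open punctually around collapsed grains, investigate pollen development. The evidence for that second pattern is narrow and comes from Arabidopsis, so let your sections decide for camelina.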